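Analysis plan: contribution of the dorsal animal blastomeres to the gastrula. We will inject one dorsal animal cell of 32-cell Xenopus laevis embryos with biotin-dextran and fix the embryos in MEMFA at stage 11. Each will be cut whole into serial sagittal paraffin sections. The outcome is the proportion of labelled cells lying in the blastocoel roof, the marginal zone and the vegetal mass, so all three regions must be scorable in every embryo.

Embryos will be cleared in xylene overnight, for 12–16 hours. Clearing will follow 24 hours in 70% ethanol and one hour each in absolute ethanol and isopropanol, and precede one hour in paraffin at 65°C. Their small size and xylene's reputation for making tissue brittle would suggest about 30 minutes, but yolky stages reportedly section better after long clearing, possibly because yolk exchanges solvents slowly. Since this evidence is qualitative and from one laboratory, we will first confirm in spare siblings that the vegetal yolk and blastocoel roof stay intact.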